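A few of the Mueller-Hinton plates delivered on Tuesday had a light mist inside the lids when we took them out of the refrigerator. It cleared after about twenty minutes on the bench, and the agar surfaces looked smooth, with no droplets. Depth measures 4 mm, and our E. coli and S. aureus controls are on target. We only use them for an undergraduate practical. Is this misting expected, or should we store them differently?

Yes, that misting is expected, and your plates are fine to use. Water from the agar condenses on the lid when the temperature changes. Yours cleared quickly, the surfaces have no droplets, the depth is right and both controls are on target, so there is no need to change your storage or do extra testing.

For the practical, the usual routine is all you need:

1. Keep the plates agar side up in their sleeves at the supplier's stated temperature, usually 2 to 8°C, and away from the refrigerator's back wall, where they can freeze.
2. Take out what the class needs 30 to 60 minutes beforehand, and reseal the rest so that they don't dry out.
3. Let the antibiotic discs reach room temperature before opening their container, since condensation can reduce their potency.

If you ever find droplets on the agar itself, dry the plates with their lids ajar for 10 to 15 minutes at 35°C or in a clean cabinet, as a wet surface can blur zone edges. Stop once the droplets have gone and the agar still looks smooth.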